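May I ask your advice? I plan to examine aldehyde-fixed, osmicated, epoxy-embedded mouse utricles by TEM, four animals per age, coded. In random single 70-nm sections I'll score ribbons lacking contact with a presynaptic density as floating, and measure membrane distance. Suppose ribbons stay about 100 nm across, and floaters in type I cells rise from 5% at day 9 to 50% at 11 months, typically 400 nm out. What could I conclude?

A single section can miss an attached ribbon's anchor, producing a false floater. That error cancels between ages only if the geometry is similar. Ribbon growth would be the obvious difference, but the diameter stays near 100 nm. Distance provides a further check: an anchored ribbon of that size lies within roughly 100 to 150 nm of its membrane. To appear 400 nm out, it would need its membrane to run almost parallel to the section, just outside it. Calyx folding could change how often this happens, and such cuts may contribute to the 5% baseline, but they could hardly account for half of all profiles.

The cell populations could also differ, since calyces are still forming at day 9 and recognizable type I cells may be the more mature ones. However, that selection would tend to make the young sample resemble the adult one, and is unlikely to create a tenfold difference.

Finally, the denominator matters. Losing attached ribbons would raise the floating fraction without adding any floaters. Explaining the whole shift this way would require about a 95% loss, which would be conspicuous as a scarcity of attached profiles, although a smaller loss could contribute.

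If the pattern holds across animals, it supports a real, large increase in the proportion of ribbons lying away from the membrane in type I cells between day 9 and 11 months. The percentages describe section profiles, not counts per cell. These two ages cannot distinguish maturation from ageing, or show whether floaters detached or never docked.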